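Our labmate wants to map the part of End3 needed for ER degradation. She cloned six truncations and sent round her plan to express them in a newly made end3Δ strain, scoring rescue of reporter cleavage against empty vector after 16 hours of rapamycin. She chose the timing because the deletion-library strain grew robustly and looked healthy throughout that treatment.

A true end3 null should be sick, so the robust library strain probably carries a suppressor. Expect her fresh empty-vector control and inactive truncations to die overnight, turning the map into one of survival. She should check temperature sensitivity and viability in rapamycin first, while planning to express the truncations over degron-tagged End3. After 90 minutes in 250 µM auxin, she should confirm loss of function, add 200 ng/mL rapamycin, and score Atg11 puncta overlapping Atg40 at zero and three hours, with vehicle and no-degron controls. A restored rise shows rescue of that early step.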